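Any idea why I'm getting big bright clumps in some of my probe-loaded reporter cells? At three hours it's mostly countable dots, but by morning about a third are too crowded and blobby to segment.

My best bet is that those cells are your highest expressers, with labeled transcripts building up overnight until the dots merge. If the reporter carries tandem repeats, the RNA may also be clustering. In some lines, 2′-O-methyl beacons against 3′ UTR repeats can themselves raise transcript levels overnight, probably by stabilizing the RNA, so suspect that if you electroporate above roughly 1 µM. The next candidate is probe collecting in endosomes and lysosomes, which gives bright, often perinuclear blobs. Less likely is stress from loading, especially if those cells look rounded or vacuolated.

The quickest test is to load parental cells alongside the reporter line and image both at three hours and next morning, adding LysoTracker in a spare channel. Clumps only in reporter cells point to the RNA, whereas clumps in both that overlap LysoTracker point to trapped probe. Take a short exposure too, since saturation turns neighboring dots into blobs. If it's RNA, compare loaded and mock-loaded cells by RT-qPCR next morning.

For crowding, use weaker or shorter induction if you can, or sort for lower expressers, and segment z-stacks rather than projections. If the probe raises expression, use the lowest dose that gives full counts, starting around 0.4 to 0.8 µM. For trapped probe, try half the concentration and wash well after loading. For stress, use gentler delivery and less light.

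The simplest fix is to count at three hours, loading later if you need the morning time point. Failing that, single-molecule FISH on unloaded cells gives a fixed readout and shows whether the clumps form without probe. Don't just drop the crowded third, as that could bias your counts downward. Estimate their numbers from background-subtracted intensity divided by that of a single dot, provided the signal is RNA.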